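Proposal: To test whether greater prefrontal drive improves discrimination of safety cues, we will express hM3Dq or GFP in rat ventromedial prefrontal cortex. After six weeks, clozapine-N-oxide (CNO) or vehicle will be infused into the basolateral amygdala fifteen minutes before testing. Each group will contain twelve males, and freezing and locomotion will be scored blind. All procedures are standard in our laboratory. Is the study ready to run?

Review: One premise is borrowed from a different setting: that a manipulation which stimulates one end of a neuron will stimulate the other. Modulators rely on their surroundings, so their effects need not travel with them.

You expect more drive because hM3Dq excites cell bodies, yet only the axons in the amygdala are being dosed. If they release less, a failure to improve discrimination would be counted against a hypothesis you never tested. None of your four groups would expose this.

Activating hM3Dq on these terminals can depress evoked transmission by about a third in slices. Support is limited, the reason is unknown, and results elsewhere are mixed, so please hold the cohort for a recording pilot.

Express channelrhodopsin with and without hM3Dq. In amygdala slices, record at −70 mV in picrotoxin, giving paired light pulses 50 ms apart every 30 seconds. After five stable minutes, add 10 μM CNO. A smaller first current with a higher second-to-first ratio would suggest reduced release. Controls should show neither change. Proceed as written only if transmission increases.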